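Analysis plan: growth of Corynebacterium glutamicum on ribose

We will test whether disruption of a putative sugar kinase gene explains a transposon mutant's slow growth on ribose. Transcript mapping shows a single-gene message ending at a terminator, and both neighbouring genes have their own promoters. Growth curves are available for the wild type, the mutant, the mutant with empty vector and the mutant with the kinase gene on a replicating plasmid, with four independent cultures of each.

A rescuing plasmid can restore expression of downstream operon genes silenced by an insertion, apparently by recombining at the locus. That confounds rescue when other genes follow on the same transcript. This kinase gene is transcribed alone, so the standard interpretation applies without additional expression or junction assays.

We will estimate each culture's growth rate from the slope of log optical density during exponential growth, and report strain differences with 95% confidence intervals. Recovery towards the wild-type rate with the gene, but not with empty vector, will attribute the defect to loss of the kinase gene.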